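Checks that respond to the same underlying change can all be satisfied for the wrong reason. Milling a fragile drug with a cyclodextrin carrier can destroy much of it, probably through heat and shear. Thermal, diffraction and infrared tests may still suggest a successful complex, since a depleted powder looks much the same to them. It takes an assay of intact drug to reveal the shortfall.

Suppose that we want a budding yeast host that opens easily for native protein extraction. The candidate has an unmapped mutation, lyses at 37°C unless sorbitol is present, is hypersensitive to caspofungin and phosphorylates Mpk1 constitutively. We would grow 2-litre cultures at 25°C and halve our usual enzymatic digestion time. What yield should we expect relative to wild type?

The yield can't be predicted yet, and it could be lower. Like the three tests on the powder, these traits leave the property we need unmeasured. They report strain on the wall, which may come from poor construction or from high pressure inside. Cells that retain glycerol have excess turgor and fortify their walls, so they show all three traits while digesting slowly. A shortened digestion would then leave protein in unbroken cells.

Before adopting the strain or listing it as a wall mutant:

1. Resuspend washed log-phase cells in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and follow the fall in absorbance beside wild-type and no-enzyme controls. Shorten the digestion only if the curve justifies it.
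2. Measure intracellular glycerol in unstressed cells, normalised to culture density, with fps1Δ as a positive control.
3. Delete both GPD1 and GPD2. Relief of the traits, together with high glycerol and slow digestion in the candidate, implicates turgor.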